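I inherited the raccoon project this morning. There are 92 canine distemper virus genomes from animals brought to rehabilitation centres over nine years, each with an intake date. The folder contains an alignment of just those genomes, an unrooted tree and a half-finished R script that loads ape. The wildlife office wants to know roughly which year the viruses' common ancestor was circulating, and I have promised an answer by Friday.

I could finish the script with `rtt` and node.dating, but nothing here tells me where the root is. Regression would choose it as though the tips were independent, when they share most of their history. A misplaced root then forces durations that disagree with the substitutions on those branches. Even with a perfect clock, I should expect that route to fail diagnostics something like one time in five. TreeTime roots by regression too.

So I'll let the dating fit find the root. I'll multiply per-site branch lengths by alignment length and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search would also do. The regression plot stays as a look at temporal signal, however good its R².

Then I'll run DiagnoDating's predictive check and test residuals on posterior trees. My expectation comes from idealised simulations and doesn't tell me how many years wrong a date would be, so I'll compare both rootings here. If the joint fit fails too, I'll inspect extreme branches and consider rate variation or weak signal before quoting a year.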